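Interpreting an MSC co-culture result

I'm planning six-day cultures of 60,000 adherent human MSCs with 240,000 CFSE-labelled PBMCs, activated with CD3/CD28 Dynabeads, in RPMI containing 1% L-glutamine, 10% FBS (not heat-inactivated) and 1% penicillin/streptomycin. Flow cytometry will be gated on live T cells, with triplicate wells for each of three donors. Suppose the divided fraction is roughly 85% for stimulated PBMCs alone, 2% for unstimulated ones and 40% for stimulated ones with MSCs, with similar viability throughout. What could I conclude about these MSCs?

The controls show that the beads drive strong proliferation, at 85% divided, and that background division is low, at 2%. Adding MSCs lowers the divided fraction by 45 percentage points, a relative reduction of about 53%. Gating on live T cells keeps unlabelled MSCs from being counted as CFSE-low divided cells, and similar viability argues against killing as the explanation.

One might wonder about the serum, since it has not been heat-inactivated. To explain the difference, residual complement would have to impair T cells only when MSCs were present. However, complement activity in FBS is low, every well receives the same serum, and the stimulated controls proliferate well in it, so it does not change the interpretation.

Average the triplicates and treat the three donors as your biological replicates. With the reduction holding across donors, you can conclude that these MSCs suppress CD3/CD28-driven T-cell proliferation in vitro, roughly halving the divided fraction by day six at one MSC per four PBMCs.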